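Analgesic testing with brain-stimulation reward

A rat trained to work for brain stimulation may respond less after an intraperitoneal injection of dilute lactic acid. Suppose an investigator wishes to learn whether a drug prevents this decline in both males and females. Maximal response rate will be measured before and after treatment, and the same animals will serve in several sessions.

Equal concentrations need not produce equal deficits. Among young Fischer 344 rats, 1.8% acid reduces maximal rate in females but not males. Males slow at 5.4%, which should be avoided in females because limited evidence indicates depression lasting weeks. Since laboratories differ in their findings, verify the response locally. Test each sex with saline and then ascending concentrations on separate days, confirming recovery to the original baseline each time. Use a common concentration if it produces similar, partial, reversible deficits. Otherwise, one option is to match the deficits with different concentrations and analyze each sex separately.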